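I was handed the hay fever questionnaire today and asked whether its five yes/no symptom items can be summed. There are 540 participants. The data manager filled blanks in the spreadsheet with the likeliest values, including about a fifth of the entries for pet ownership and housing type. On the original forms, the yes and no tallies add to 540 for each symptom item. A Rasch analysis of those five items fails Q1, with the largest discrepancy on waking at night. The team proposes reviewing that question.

Real yes/no answers scatter around their probabilities, and a fit test expects that scatter. Replacing blanks with the likeliest answer for each person and item removes some of it. A sound scale can then fail Q1 even after refitting, so I need to know whether any filled values entered this test.

They did not. Each symptom item already had 540 answers on the original forms. The filling affected background variables, and the model uses none of those. An analysis of observed answers, an analysis of complete cases and the analysis on my desk would all use the same table. I can read the rejection in the ordinary way and go ahead with the team's review.

First, I will confirm that yes is coded consistently and that the estimation converged, as I would for any fit.

Second, I will compare observed and expected yes counts within score groups for all five items. The model gives the chance of yes as 1/(1 + exp(δ − θ)), where θ is symptom severity and δ is item difficulty. If night waking rises more slowly with the total score than expected, it discriminates less well than its companions. If it rises faster, I will look for overlap with another question.

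Third, I will read the wording with a clinician. People wake for many reasons besides hay fever, although that remains a guess until I have seen the pattern.

Fourth, if the pattern and the content both point to this item, I will refit without it and examine Q1, scalability H and person separation reliability. Four items make a very short scale, so rewording may serve us better than removal. Either revision should be checked on fresh responses.

Finally, I will report the rejection as evidence against the present five-item Rasch scale, subject to the usual chance of a false alarm. The team's proposal stands.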